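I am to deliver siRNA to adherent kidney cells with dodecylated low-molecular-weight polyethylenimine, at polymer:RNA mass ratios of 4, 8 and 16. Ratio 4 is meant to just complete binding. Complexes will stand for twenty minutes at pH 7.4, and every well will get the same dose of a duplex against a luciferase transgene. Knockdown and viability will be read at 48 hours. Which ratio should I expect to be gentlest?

Anyone would first ask whether the knockdown itself harms the cells, but they have no need of luciferase. What bothers me more is that my lowest condition has enough carrier to capture its cargo, and I have no reason to think that this is also enough to keep the particles apart.

Those can be separate thresholds. Between them, particles clump, and large clumps probably sink onto whatever grows on the floor of the dish, delivering more than the nominal dose suggests. Here ratio 4 could lie in that gap. If so, it would give the deepest knockdown and the worst survival, and by calling it gentle I would be recommending the harshest condition.

With mRNA, a lipid-modified polycation at a low ratio can form micron-sized aggregates despite near-complete encapsulation and a zeta potential above +40 mV, and be both more toxic and more active than with far more polymer. For a short duplex that is only a suspicion, so I won't rank the ratios yet.

I'll measure diameter at all three after the full twenty minutes, and again in culture medium. Any that approach a micron I'll remake at about pH 5.4, with identical amounts of polymer and RNA, alongside buffer-only and polymer-only wells. If the particles shrink and survival recovers, that will implicate aggregation, though pH may alter more than size. If all three are small from the outset, I'll expect ratio 4 to be at least as gentle as the others.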